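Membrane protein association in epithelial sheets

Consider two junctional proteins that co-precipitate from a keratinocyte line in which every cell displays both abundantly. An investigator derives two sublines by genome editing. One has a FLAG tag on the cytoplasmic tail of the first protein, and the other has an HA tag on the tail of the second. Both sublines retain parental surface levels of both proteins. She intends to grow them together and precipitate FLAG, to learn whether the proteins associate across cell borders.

Before using a two-population experiment, ask what the bait cell has in its own membrane. Some baits may capture a partner from a neighbour only when that partner also sits beside them. A false negative can therefore arise when proteins that normally share a cell are separated into bait-only and partner-only transfectants.

No such separation has occurred here. The FLAG subline retains its normal supply of the second protein, and the HA tag already distinguishes the neighbour's copy. Transfecting extra partner into the bait cells is unnecessary, and the planned experiment can proceed.

1. Seed the sublines together in equal numbers, well interspersed, and grow them until junctions form.
2. Mix untagged parental cells with HA cells to measure what sticks to the beads without tagged bait.
3. Mix FLAG cells with parental cells to check the HA antibody for cross-reactivity.
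4. Grow and lyse the two sublines apart, then combine the extracts. This measures association arising after lysis.
5. Use the same mild detergent conditions throughout, and precipitate FLAG from equal amounts of protein.
6. Blot inputs and precipitates for FLAG and HA. Wherever tagged bait is present, divide precipitated HA by recovered FLAG.

Association across cell borders is supported when the ratio from the co-culture exceeds those from the cross-reactivity control and the combined extracts, and the control without tagged bait is clean. Use the HA antibody for this judgement, since an antibody against the second protein itself would also detect the bait cell's own copies.

A positive result places the proteins in one complex, although another molecule may connect them. A negative result should be reported as association undetected under these conditions. A weak complex might not survive extraction, but a lack of partner in the bait cells would not be the explanation.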